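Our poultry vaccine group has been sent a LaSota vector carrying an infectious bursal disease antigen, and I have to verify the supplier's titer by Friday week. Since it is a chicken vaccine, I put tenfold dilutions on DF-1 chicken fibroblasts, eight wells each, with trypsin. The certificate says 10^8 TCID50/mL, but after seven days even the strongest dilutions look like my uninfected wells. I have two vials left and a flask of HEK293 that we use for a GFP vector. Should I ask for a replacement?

Hold off, because DF-1 cells can look normal despite LaSota infection. Your HEK293 flask is a poor fallback, since a vaccine construct may just round a few cells there and read low, however well the GFP vector performs.

Use the next vial on adherent Vero. Put 15,000 cells in each well in 100 µL of serum-free VP-SFM with glutamine. The following day, swap in 100 µL of your dilutions with TPCK-trypsin at 1 µg/mL, adding it to the uninfected wells as well. Culture at 37°C and inspect on days 4 and 7 for clumps of rounded cells or breaks in the sheet that uninfected wells lack. Look closely, as the clumps may be small.

Take the log10 reciprocal of the last dilution with eight positives, add the positive fractions from that row onward, inclusive, and add 0.5. That gives log10 TCID50/mL.

Experience with other inserts may not carry over to yours, so run three plates and confirm that the damage is clear. Ask which assay the supplier used before disputing the certificate.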